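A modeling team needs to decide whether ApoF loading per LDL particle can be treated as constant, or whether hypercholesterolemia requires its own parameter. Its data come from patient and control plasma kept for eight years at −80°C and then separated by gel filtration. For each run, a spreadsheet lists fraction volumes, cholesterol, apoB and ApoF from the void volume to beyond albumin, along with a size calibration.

Most analysts would divide ApoF by apoB within the LDL fractions. Following the protein through storage shows why this could falsely suggest equally low loading.

Let L be the amount originally on LDL and H the amount in the 470 kDa HDL-associated complex. In the freezer, an amount x leaves LDL and subsequently elutes near 96 kDa, while H apparently stays constant. The measured peaks thus contain L − x, H and x. After eight years, x is nearly L, but addition cancels it:

**L = (L − x) + x = LDL-peak ApoF + 96 kDa-peak ApoF.**

Obtain each term by summing concentration times volume between the profile's valleys. Since each LDL particle has one apoB:

**ApoF per particle = moles of L / moles of apoB in the entire LDL peak.**

The entire peak is required because all of it supplied x. Base the modeling decision on these group ratios. The stability of H is only lightly tested, so check that comparable fresh plasma has a similar 470 kDa pool and no 96 kDa peak.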